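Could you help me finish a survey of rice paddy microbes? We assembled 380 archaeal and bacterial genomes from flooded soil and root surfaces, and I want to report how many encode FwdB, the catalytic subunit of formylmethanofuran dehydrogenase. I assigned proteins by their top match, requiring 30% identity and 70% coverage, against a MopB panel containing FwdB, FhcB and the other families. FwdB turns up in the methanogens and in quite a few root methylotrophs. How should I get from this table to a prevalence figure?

Your FwdB column may include FhcB, a scaffold protein found in methylotrophs that retains the fold without the cofactor. Having FhcB in the panel does not prevent this, because overall similarity is nearly blind to one lost ligand. I would proceed this way.

1. Go back to the DNA, search it, and translate whole genes without stopping at selenocysteine codons.
2. Align all candidates, including the convincing ones, with characterized FwdB and FhcB. Use a solved FwdB structure to tell the metal ligand from the iron-sulfur cysteines.
3. Accept only cysteine or selenocysteine at that site. This is the decisive filter. Remove clear alignments lacking it, and set partial or uncertain ones aside as unresolved.
4. Compare your decisions with a phylogeny and the surrounding genes.
5. Divide the genomes with an accepted copy by 380, then repeat with unresolved copies included.

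Also report the proportion of hits removed, since nobody can reliably predict it for your soil. Call the present hits FwdB-like or FhcB-like, and remember that even an accepted sequence does not demonstrate activity or reaction direction.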